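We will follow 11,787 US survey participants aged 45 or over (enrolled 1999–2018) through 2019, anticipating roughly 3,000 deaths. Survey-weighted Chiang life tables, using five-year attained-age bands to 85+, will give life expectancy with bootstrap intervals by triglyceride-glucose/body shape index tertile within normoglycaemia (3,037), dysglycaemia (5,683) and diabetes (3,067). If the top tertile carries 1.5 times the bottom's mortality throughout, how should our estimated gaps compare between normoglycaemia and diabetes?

The gaps should be similar, roughly four to five years at age 45 in both groups, although life expectancy itself will be lower with diabetes.

Adult mortality doubles about every eight years, so multiplying it by 1.5 resembles being four to five years older. That shift depends mainly on how steeply mortality rises with age and only weakly on its starting level. With equal slopes, the diabetes gap would be slightly smaller, while a flatter slope in diabetes would enlarge it.

Sparse cells are unlikely to distort this. About 3,000 deaths across 81 cells averages 37 per cell. The youngest normoglycaemic bands will have very few, but mortality there is low, and life expectancy combines all bands, so their errors partly cancel. The influential 85+ band should accumulate adequate deaths as participants age into it. The remaining noise, roughly two to three years either side of each gap, will appear in the bootstrap intervals. A difference of a year or two between the gaps would therefore be compatible with identical relative risks.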